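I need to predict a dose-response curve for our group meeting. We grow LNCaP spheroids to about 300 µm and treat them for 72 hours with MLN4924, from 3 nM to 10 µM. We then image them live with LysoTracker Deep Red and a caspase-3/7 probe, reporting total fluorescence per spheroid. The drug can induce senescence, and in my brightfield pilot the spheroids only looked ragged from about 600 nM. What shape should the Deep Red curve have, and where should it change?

Draw a descending sigmoid, with its midpoint provisionally severalfold below 600 nM.

Senescence makes a peak tempting, but Deep Red collects in a spheroid's living outer layers, so its total follows the amount of viable tissue. Arrest may brighten that tissue slightly, yet arrested spheroids end up smaller than controls and their total still drops. The signal can therefore halve before caspase activation or ragged edges become obvious. If arrest and killing occur at well separated doses, expect two downward steps.

To test the prediction, add 20 nM dye after treatment and read at a fixed time near the uptake plateau, around eight hours. Record total fluorescence, mean intensity and area, then measure ATP in the same wells. Normalize to vehicle and take each phase's EC50 halfway between its upper and lower levels. Expect the dye and ATP values to agree within about twofold.

The evidence covers few models and treatments of two to four days. Repeat the ATP check if you extend the exposure, since senescence would have longer to develop.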